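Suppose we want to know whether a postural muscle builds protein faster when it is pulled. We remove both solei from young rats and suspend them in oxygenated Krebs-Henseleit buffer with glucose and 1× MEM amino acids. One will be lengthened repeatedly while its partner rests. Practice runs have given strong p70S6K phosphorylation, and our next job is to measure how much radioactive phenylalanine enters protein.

Notice that this bath has passed only a signaling test. In mouse extensor digitorum longus, the same buffer can let stretch activate mTOR without detectably raising synthesis, whereas high-glucose DMEM supports both responses. A blot therefore cannot vouch for the medium.

So start with DMEM containing 25 mM glucose, and confirm that stretched muscles incorporate more phenylalanine than their resting partners. Repeat your blots in that medium too. The evidence comes from one laboratory's mouse work, so rat soleus needs this pilot before you commit more animals.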